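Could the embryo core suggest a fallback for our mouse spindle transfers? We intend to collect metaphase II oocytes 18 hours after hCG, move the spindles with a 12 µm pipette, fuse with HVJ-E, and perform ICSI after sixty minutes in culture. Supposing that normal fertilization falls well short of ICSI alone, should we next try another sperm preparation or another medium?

Before replacing either, consider what the cells experience ahead of the stimulus you care about. Routine handling is itself a stimulus, and can change their behaviour within minutes. Merely rinsing certain astrocytes into saline enlarges their calcium responses enough to conceal a genotype difference, probably because serum lipoproteins are gone.

Your equivalent of that rinse is aspiration and fusion. An oocyte that has already reacted to them may fertilize abnormally, making good sperm or medium appear faulty.

Although HVJ-E avoids an electric pulse, transfer can still activate oocytes, probably through calcium entry. Sixty minutes lets some enter anaphase with no sperm present. We would therefore try reversing the order. Inject a few intact recipients away from their spindles, and move them at once into 2.5 µM cytochalasin B for 5–10 minutes. Remove each spindle, treat half the donor karyoplast with HVJ-E for 40–60 seconds, and hold it against the recipient membrane for 3–5 minutes. Wash well, because leftover cytochalasin can block polar body extrusion.

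Fertilization can then approach ICSI-only levels, though the benefit is inconsistent between labs. Please verify it by running both orders in the same sessions, with about 80 age-matched oocytes each.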